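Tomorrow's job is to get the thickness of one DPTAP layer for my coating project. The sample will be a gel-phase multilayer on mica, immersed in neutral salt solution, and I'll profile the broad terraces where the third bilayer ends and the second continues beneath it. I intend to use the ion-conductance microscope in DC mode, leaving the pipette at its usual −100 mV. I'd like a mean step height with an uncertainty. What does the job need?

The thing to settle is which surface lies on each side of my step. Bias matters when the pipette passes between surfaces of different charge, as it does going from bare mica onto DPTAP. That step changes with voltage, and even the mean of opposite polarities comes out near 9 nm for a bilayer of roughly 5 nm.

My step runs from DPTAP to DPTAP. The pipette keeps the same standoff over both terraces, so the offset cancels when I subtract their heights, whatever the detailed relation between charge and standoff. This stacked step is independent of bias and matches atomic force microscopy. My usual voltage is fine.

So the procedure is the ordinary one:

1. I'll fill the pipette with the bath solution, set −100 mV and wait for a steady current.
2. I'll approach with my normal setpoint and find an edge with plenty of flat terrace on both sides.
3. I'll capture both terraces in one image, keeping voltage and setpoint constant and scanning slowly enough for the feedback to follow.
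4. I'll level the image with a plane fitted to the lower terrace only, because fitting across the edge would distort the step.
5. I'll select a flat region on each side, leaving out debris and the rounded edge, and calculate thickness as mean upper height minus mean lower height.
6. I'll repeat this on several separate edges and report the mean, standard deviation and number of edges, along with the imaging conditions.

I expect something around 5 nm. There is no reason to add a second polarity, simulate a correction or book another instrument. I'll scan at −100 mV and use the terrace step as the layer thickness.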